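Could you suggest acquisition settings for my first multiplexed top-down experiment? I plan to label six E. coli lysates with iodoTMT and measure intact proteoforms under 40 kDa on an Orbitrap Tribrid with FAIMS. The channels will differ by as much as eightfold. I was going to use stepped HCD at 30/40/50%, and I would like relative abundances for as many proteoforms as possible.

Give every precursor two scans: CID at 25% to identify it and HCD at 80% to read its reporters. Your stepped scan would produce six reporters for only about one in four cysteine-containing identifications, probably because sequencing energies liberate reporters poorly. The ratios you did get could still look accurate.

Splitting the work costs around 30% of identifications but roughly doubles the number quantified. Measure success by how many proteoforms contain cysteine and show every channel, and set up your experiment with the two scans.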